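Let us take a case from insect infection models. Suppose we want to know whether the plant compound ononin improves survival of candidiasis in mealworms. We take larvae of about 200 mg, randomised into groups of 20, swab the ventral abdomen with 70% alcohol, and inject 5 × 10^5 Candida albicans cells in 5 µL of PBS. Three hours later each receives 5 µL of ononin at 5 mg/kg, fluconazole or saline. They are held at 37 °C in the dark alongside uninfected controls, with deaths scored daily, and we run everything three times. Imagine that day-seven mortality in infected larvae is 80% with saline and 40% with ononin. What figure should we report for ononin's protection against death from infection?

I first wonder whether the injections themselves kill larvae, since those deaths would be counted as candidiasis. Two 5 µL doses add about 5% of body mass, in roughly isotonic fluid and three hours apart. A 200 mg mealworm should tolerate that, and the saline group receives the same punctures and volume, so injection shock cannot plausibly create the gap between groups.

I also consider whether a week at 37 °C, which is warm for mealworms, adds background deaths. Mealworms are routinely held at this temperature for infection assays, and the uninfected controls will show any losses, provided they get both sham injections. If 10% died anyway, the corrected mortalities would be about 78% and 33%, giving 57% protection. Modest background mortality would therefore make the raw figure slightly conservative, and I have no reason here to expect heavy losses.

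I would report a 50% relative reduction in day-seven mortality, calculated as (80 − 40)/80. That corresponds to a relative risk of 0.5 and an absolute reduction of 40 percentage points, with survival rising from 20% to 60%. I would show the uninfected and fluconazole survival alongside it.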